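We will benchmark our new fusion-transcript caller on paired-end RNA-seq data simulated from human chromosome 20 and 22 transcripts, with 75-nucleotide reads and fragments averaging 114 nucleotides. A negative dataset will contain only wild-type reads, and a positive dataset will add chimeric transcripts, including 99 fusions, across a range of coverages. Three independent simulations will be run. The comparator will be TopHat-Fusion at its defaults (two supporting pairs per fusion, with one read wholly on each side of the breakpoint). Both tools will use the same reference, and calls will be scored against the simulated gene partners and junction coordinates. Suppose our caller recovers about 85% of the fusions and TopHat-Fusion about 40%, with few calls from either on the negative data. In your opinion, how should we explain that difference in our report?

I would look at the fragment geometry before crediting the algorithm. For two 75-nucleotide reads to lie wholly on opposite sides of a breakpoint, the fragment must be at least 150 nucleotides long. Your fragments average 114, so typical mates overlap by about 36 nucleotides and cannot meet that requirement wherever the junction falls.

Only the long tail of the distribution can supply qualifying pairs. If the standard deviation is 20 to 30 nucleotides, roughly 4 to 12% of fragments reach 150, and even then the junction must fall in the short gap between the reads. A 160-nucleotide fragment offers only about ten suitable positions. Roughly 1% or less of junction-crossing fragments would qualify, so getting two could take hundreds of them. TopHat-Fusion could therefore find a junction with many split reads and still discard it, recovering mainly the highly covered fusions. This effect is easily large enough to explain much or all of a 45-point gap. The clean negative data say nothing about it, and all three simulations will share it.

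I would rerun TopHat-Fusion with the supporting-pair minimum set to zero, including in any post-processing step, while retaining a sensible split-read threshold. Apply the same settings to the negative data to see what this costs in false calls. Check whether the missed fusions appear among its unfiltered candidates, and plot recovery against coverage. A further simulation with fragments of about 250 to 300 nucleotides would compare the tools where the default is appropriate.

In the report, say that the 85% versus 40% result was obtained at default settings on overlapping reads, and that it most likely reflects, in large part, a mismatch between the comparator's filter and this library. Present the adjusted results alongside it. You can fairly say that your caller handles short fragments without tuning, but claim better underlying sensitivity only for the advantage that remains at comparable false-positive rates.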